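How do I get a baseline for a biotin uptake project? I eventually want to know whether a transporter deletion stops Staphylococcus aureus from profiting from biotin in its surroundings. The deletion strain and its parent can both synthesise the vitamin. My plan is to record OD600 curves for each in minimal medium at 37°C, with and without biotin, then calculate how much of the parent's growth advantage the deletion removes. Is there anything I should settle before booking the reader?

Settle the temperature, and make it 30°C if you get only one booking. Your calculation needs the parent to have an advantage to lose. At 37°C it may grow just as fast on its own biotin, in which case even a complete loss of uptake would look harmless. At 30°C, expect that supplementation may lift its growth rate by about half.

This does not turn up in every lab, so check your parent first, ideally with and without biotin below, at and above its optimum.

Prepare the medium by treating it with streptavidin, since a few nanomolar of contaminating biotin is a full supply. Grow each strain overnight in rich medium, wash once and dilute to OD600 0.0001. That normally handles carryover without starvation passages. Larger inocula bring more biotin along and need testing.

Give each strain either no biotin or 4 nM. You can use 500 µL per well in a shaken 48-well plate with readings every 15 minutes, although that format is not known to be essential. If you can borrow a synthesis mutant, include it. It should grow only in supplemented wells.

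Work out the booking from time = lag + doubling time × log2(target OD/starting OD), using the slowest culture. Doublings take hours here, so plan on roughly 40 hours at 30°C.

Afterwards, subtract the blank, plot ln(OD) against time and fit each exponential stretch. The slope is the growth rate, and ln2/slope is the doubling time. State the medium and temperature beside every value.

For each strain, define the benefit as (supplemented rate/unsupplemented rate) − 1. The fraction removed is then 1 − (deletion benefit/parent benefit), which is meaningful only when the parent's benefit is clearly above zero across independent runs. If it is not, and the synthesis mutant behaved, try a different temperature before starving the cells harder or dismissing the transporter.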